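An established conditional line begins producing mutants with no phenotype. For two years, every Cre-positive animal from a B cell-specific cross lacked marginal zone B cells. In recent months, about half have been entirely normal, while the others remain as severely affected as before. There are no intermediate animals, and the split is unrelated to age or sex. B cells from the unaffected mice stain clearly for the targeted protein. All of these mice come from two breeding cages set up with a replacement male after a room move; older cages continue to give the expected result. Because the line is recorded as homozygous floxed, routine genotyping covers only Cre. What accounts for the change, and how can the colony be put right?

The replacement male is almost certainly flox/+. With flox/flox females, half his offspring inherit a wild-type allele, which preserves the protein and marginal zone B cells despite Cre. Genotyping only for Cre hides this.

Confirm by testing him, his mates and several normal and affected offspring with a PCR that distinguishes wild-type, floxed and deleted alleles. Should the normal mice prove flox/flox, check recombination in sorted B cells for Cre silencing.

Replace him with a verified flox/flox male from the older cages, keeping Cre in only one parent, and check his origin in case he introduced another background or transgene. Genotype all his descendants, especially breeders, and reclassify recent data by true genotype. From now on, type every new breeder at both loci.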